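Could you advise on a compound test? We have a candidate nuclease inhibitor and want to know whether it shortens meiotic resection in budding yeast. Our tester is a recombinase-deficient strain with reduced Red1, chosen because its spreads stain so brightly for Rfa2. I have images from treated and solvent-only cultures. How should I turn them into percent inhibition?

Most people would compare total Rfa2 per nucleus. However, low-Red1 spreads often carry large RPA clumps in DAPI-poor areas. These also form without resection, so a compound that merely altered clumping could look effective.

Count clumps separately, and measure only the chromosomal foci and tracks outside them, keeping clump-bearing nuclei. Give both treatments to a Red1-matched rad50S strain, which makes breaks but cannot resect them. Its remaining signal should approach baseline. Because this correction is unvalidated, judge inhibition from fragment sizes on a hotspot Southern blot, and check break levels separately.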